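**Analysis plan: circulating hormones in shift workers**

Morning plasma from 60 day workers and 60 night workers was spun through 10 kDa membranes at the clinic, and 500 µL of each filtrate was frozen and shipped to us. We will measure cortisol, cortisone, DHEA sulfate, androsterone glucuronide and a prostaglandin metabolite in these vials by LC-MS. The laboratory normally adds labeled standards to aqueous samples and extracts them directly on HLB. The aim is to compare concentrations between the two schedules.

The routine direct extraction will be used. Whole plasma needs more preparation because its protein must be precipitated and can take bound analytes into the pellet. That is when a brief proteinase K digestion helps. These samples have already passed a 10 kDa membrane, which holds back albumin and the steroid-binding globulins. With no carriers left to digest or precipitate, neither step has a purpose.

1. Vials will be randomized across batches, with both schedules equally represented and the analyst blinded.
2. Each filtrate will be thawed, combined with labeled standards and mixed for 5 minutes at 4 °C.
3. HLB cartridges holding about 20 mg of sorbent will be conditioned with methanol and equilibrated with water. The whole sample will then be applied.
4. Cartridges will receive washes of 1 mL of water and 1 mL of 5% acetonitrile, followed by 1 mL of acetonitrile for elution.
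5. Eluates will be dried under nitrogen, redissolved in starting mobile phase and injected alongside blanks, quality controls and calibrators extracted from buffered saline.
6. Extraction efficiency will be established in pooled filtrate at three concentrations. After subtraction of the native signal, the raw area from a spike added before extraction will be expressed as a percentage of that from a spike added afterwards.
7. Quantification limits will be set before study samples are run, because some concentrations may be very low. Results below those limits will be treated as censored.
8. Log concentrations will be regressed on work schedule, adjusting for age, sex and time since waking. We will report geometric mean ratios with 95% confidence intervals and apply Holm's correction to the five tests.

All values will be described as ultrafiltrate concentrations, which estimate free hormone. The bound fraction stayed behind at the clinic, and no treatment of these vials could recover plasma totals.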